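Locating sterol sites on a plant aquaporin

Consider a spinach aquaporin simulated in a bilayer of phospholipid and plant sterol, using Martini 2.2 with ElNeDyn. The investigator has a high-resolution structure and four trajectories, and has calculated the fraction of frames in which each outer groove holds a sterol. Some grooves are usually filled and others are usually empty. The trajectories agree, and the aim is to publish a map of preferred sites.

A map drawn straight from these numbers could label a good site as weak, or show a site that the real protein lacks. Either error can arise when a large side chain leaves its place against the core and projects into the lipid. The network acts on backbone beads, so the fold looks sound, and repeated runs can reproduce the same faulty groove. The evidence for this is narrow, resting on one residue position in monoamine transporters. Whether an aquaporin is affected must be checked directly.

1. Identify the large residues, particularly aromatics, that line or border each groove. Include sites known from related proteins.
2. Convert the experimental structure to beads, and record the distance x between each residue's outermost bead and a backbone bead in the core.
3. Follow x over at least a few microseconds, noting lasting departures toward lipid. This comparison is the essential step, because backbone RMSD cannot replace it.
4. Treat a departure as artificial when experimental structures and atomistic simulations consistently show the residue inward. Residues that are mobile atomistically should remain free.
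5. Calculate occupancy separately for native and flipped frames. Repeat the simulation if an artificial flip alters occupancy or leaves too few native frames for comparison.
6. Give only the offending residues a potential V = ½k(x − x₀)², where x₀ is the reference distance. Estimate k as RT/σ² from the atomistic standard deviation σ. At 298 K, a σ of 0.05 nm gives roughly 1000 kJ/mol/nm². Refine k against orientation, never against sterol binding.
7. Begin again from the native orientation, and retain the potential through both equilibration and production. Releasing it would allow the flip to return.
8. Verify that x follows the reference and that remote grooves are nearly unchanged. Publish restrained and unrestrained occupancies together.

A groove that keeps its proper shape and still attracts little sterol can reasonably be reported as weak in this model.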